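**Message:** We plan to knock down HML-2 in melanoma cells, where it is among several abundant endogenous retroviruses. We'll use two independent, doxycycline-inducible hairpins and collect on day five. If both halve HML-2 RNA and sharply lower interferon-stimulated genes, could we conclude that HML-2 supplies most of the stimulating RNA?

**Reply:** You're sizing one contribution by subtraction, which silently includes anything else your intervention changes. At high doses, for instance, a TGFβ receptor inhibitor blocks its intended pathway yet stimulates collagen remodelling, probably off target, so the receptor's role is misjudged.

Your error would run the other way. If other retroviral families decline too, HML-2 could look like the main source while merely starting the effect.

HML-2 knockdown can lower distant families in monocytic cells, possibly through interferon or NF-κB feedback, which both your hairpins would trigger. Melanoma needs its own check. Run RT-qPCR for about five other expressed families, including ones unlike your hairpin sequences, with non-targeting and no-reverse-transcriptase controls. If they fall, conclude only that targeting HML-2 lowers several families and the interferon response.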